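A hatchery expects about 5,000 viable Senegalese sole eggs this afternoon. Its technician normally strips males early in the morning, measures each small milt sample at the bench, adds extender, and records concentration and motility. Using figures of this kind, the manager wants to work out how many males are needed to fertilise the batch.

**What should be settled before counting males?**
Collection comes first, because it determines the supply of motile sperm. Sole milt almost always contains urine, and minutes spent undiluted reduce motility and keeping quality. Promptly diluted milt can fertilise well when fresh, but this milt must wait. Preload each syringe with modified Leibovitz at four times the expected yield and aspirate everything directly into it. Find the milt volume by subtraction, then top up to four parts extender per part of milt.

**How is the number of males calculated?**
Allow roughly 1,600 motile sperm per viable egg, or 8 million here. Each tube supplies its diluted volume × its sperm concentration × its motile fraction. A hypothetical 0.2 mL at 100 million per mL and 25% motility supplies 5 million, so two such males would suffice. The allowance rests on limited evidence, so keep a reserve and check the fertilisation rate.

**Will the morning's figures still apply?**
No, because motility declines within hours even at 4°C. Strip close to fertilisation, retest and recalculate.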